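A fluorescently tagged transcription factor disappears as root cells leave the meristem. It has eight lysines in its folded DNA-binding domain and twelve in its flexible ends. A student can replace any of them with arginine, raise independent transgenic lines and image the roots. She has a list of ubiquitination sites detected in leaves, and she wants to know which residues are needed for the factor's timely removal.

Test the best-supported lysines singly and in one small set, even if replacing their whole domain's lysines leaves removal unchanged.

The reason follows from what the microscope records. Ignoring new synthesis and dilution, signal after time t is roughly S = A × exp[−(k + m)t]. Here A is starting abundance, k is the normal removal rate, and m is any extra loss caused by the mutations. Replacing the controlling lysine lowers k, so signal persists. Replacing seven neighbors too may lower A or raise m, pushing S below detection again. An empty cell therefore fits both an irrelevant domain and a hidden stabilizing substitution. Arginine preserves charge without guaranteeing that m is zero, and extra lines only repeat the same construct.

The design must therefore limit extra changes and measure A.

1. Rank sites by the leaf ubiquitination data, using conservation and surface exposure as weaker guides.
2. Make the top singles and one small combination, with as few changes in the folded domain as possible. Avoid a lysine-free background, which carries the same risk.
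3. Compare abundance with wild type in the meristem, before removal begins, and in other cells that retain the factor. A dim start makes disappearance uninformative, while a normal start cannot exclude extra loss later.
4. Score the fraction of stage-matched cells retaining signal in each line, and distrust persistence confined to a few lines.
5. Split a positive set into the suspected site and all the rest. Persistence with only the former localizes the effect. If all singles fail, try small combinations for redundancy.
6. Check localization and photobleaching recovery to exclude tighter chromatin binding. Naming a ubiquitin acceptor requires direct biochemistry.

The equation is only an illustration. Evidence for such masking is narrow, and its mechanism and frequency are unknown. Comparing a stabilizing single with its whole-domain mutant will show whether it happens here.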